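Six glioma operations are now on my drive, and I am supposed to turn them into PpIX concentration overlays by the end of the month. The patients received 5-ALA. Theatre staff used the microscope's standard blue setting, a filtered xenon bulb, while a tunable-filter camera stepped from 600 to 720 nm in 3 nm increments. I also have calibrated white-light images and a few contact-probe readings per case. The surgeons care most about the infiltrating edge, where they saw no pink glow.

Ordinarily I would constrain the background to be non-increasing, as autofluorescence is, but that ignores xenon light getting through the filter and bouncing off the brain. That light strengthens toward 720 nm, survives dark and response corrections, and can be the larger contribution. A constrained fit would have bigger residuals and would probably understate PpIX, whose main peak sits in the shorter half of my window. The faint edge would suffer most.

So my model will be F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60. I will hold a and the photoproduct coefficients cₖ at or above zero. The offset stays free and, above all, the slope can go either way in every pixel.

I then need residual plots for normal cortex, wet reflections and blank phantoms. Only a recurring shape would persuade me to add curvature or a measured leak spectrum. Since the downward bias is just an inference, I will inject known PpIX signals into blanks and see what each fit returns.

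For display, I will get the variance of a from s²(AᵀA)⁻¹, where A is my design matrix and s² the pixel's residual variance. That gives the 99.99% half-width h. Opacity will be max(0, 1 − h/a), and zero for a = 0. No single concentration cutoff could suit both clean and bleeding fields.

Concentrations require dividing by Rx·Rm^p, with reflectance Rx taken at 465–485 nm and Rm at 625–645 nm. An exponent of −0.7 and correction limits of 0.2–10 are only starting values. I must set mine, and the concentration scale, using phantoms of varied absorption and scattering. I will flag anything under about 1% blood.

Last come the probe comparison and dilutions against matched blanks, where I need contrast-to-noise above three. Clinical evidence for this approach is thin, so I will tell the surgeons that the overlays are not a histological diagnosis.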